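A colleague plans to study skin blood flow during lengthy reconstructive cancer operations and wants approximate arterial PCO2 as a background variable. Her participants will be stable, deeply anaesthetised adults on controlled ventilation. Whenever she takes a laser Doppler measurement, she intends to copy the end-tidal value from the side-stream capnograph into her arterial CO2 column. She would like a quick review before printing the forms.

She should take a post-hold reading after each Doppler measurement, because dead space leaves ordinary values about 5–6 mm Hg low. In passive patients who tolerate apnoea, the anaesthetist sets 10 breaths per minute at a 1:2 inspiratory-to-expiratory ratio, holds inspiration for 10 seconds, reads the end of the first 4-second exhalation, and restores the settings. This cancels the average underestimate, reading 1–2 high, without proving dead space absent. She should record that value, using blood gases if patients become unstable or an 8 mm Hg error would change treatment.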